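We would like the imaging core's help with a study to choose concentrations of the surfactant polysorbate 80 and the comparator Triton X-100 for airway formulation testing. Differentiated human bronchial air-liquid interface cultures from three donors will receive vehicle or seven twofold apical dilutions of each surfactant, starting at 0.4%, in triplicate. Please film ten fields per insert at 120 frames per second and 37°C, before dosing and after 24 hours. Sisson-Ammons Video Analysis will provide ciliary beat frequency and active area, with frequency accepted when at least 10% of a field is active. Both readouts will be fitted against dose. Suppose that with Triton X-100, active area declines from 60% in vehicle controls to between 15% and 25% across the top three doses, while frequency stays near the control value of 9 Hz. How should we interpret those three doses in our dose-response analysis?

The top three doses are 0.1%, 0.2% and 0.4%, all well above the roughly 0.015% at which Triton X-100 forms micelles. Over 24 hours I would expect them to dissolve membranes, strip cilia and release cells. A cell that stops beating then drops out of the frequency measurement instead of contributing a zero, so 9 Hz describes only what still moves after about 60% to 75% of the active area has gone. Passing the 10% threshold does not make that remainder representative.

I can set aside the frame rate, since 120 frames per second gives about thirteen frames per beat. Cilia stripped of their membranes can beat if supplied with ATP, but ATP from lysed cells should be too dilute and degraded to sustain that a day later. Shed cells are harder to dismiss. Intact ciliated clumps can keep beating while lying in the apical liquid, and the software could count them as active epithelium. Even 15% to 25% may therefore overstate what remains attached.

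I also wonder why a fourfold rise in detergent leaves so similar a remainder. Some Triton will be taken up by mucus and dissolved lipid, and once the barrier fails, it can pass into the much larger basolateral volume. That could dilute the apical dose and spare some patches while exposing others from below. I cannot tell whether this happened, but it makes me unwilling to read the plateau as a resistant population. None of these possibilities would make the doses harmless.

They do differ in whether there is an epithelium left to measure, and that decides what belongs on a curve. A living sheet with fewer beating cilia gives a meaningful active area. A dead sheet beneath moving clumps could give the same number and a plausible frequency, making destruction look like partial impairment.

My reading is that all three doses may well have killed most of the tissue, so neither readout should be fitted until that is settled. Add a metabolic viability assay such as resazurin on every filmed insert, normalized to the same donor's vehicle, with LDH release or histology to confirm cell loss. Destroyed inserts should be listed by dose as cytotoxic and removed from both the area and frequency analyses, even when they pass the 10% rule. Keep low area values from surviving inserts, because those reflect the impairment you want to detect. Apply the same criteria to polysorbate 80, and choose working concentrations from doses that preserve both viability and ciliary activity.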